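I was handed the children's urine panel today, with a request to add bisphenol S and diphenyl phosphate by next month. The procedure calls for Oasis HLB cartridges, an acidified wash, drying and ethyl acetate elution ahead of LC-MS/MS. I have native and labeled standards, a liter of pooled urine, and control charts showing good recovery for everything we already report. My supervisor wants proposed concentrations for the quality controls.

What catches my eye is ethyl acetate having to release an acidic phenol and a strong acid from acid-washed HLB. I could lose most of both, however good those charts look. Tight binding to pyrrolidone groups might be responsible, but that is unproven and the evidence is narrow, so I need my own numbers.

Before proposing concentrations, I'll put the entire panel through HLB and Plexa side by side, each with blanks and triplicate spikes made before and after extraction. Dividing the before area by the after area and multiplying by 100 gives percent recovery. The pool probably contains both compounds, so I'll follow their labeled forms.

If something goes missing, I'll analyze the load effluent, the wash and a second elution with ammoniated methanol. Finding it in the first two means poor retention, while finding it in the last means incomplete elution. I'll change sorbent or eluent accordingly, watching our polar neutrals, which may do much worse on Plexa.

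The control concentrations come last, based on recovery multiplied by matrix factor (post-extraction spike area over solvent standard area).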